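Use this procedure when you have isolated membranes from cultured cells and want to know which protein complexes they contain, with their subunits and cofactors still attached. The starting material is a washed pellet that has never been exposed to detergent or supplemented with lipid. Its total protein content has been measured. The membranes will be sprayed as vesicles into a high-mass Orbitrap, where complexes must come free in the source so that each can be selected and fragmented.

Put 5% (v/v) plain glycerol in the final sample, even though native mass spectrometry usually calls for removing it. Cell membranes hold about 30–50 lipids per protein, roughly twentyfold fewer than lipid-rich synthetic liposomes, so the strong superchargers used for liposomes should be unnecessary. Crowded vesicles also aggregate readily. Glycerol provides a modest charge boost for release while stabilizing them for prolonged spraying.

1. Homogenize the pellet in 500 mM ammonium acetate, a volatile salt compatible with electrospray.
2. Cavitate under nitrogen at about 750 psi for 20 minutes on ice, avoiding the local heating of sonication. Adjust pressure until light scattering shows uniform 100–200 nm vesicles.
3. Remove small contaminants on a 100 kDa filter. Prepare about 300 μg/mL protein in 500 mM ammonium acetate with 5% glycerol, reserving a glycerol-free control.
4. Apply 1.2–1.5 kV through a platinum wire in an uncoated 4–5 μm emitter. Hold aperture and position constant, since droplet size affects supercharging.
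5. Survey near −160 V desolvation and 300 °C, with about 5 V in the collision cell. Complexes must be free before they reach the isolation stage.
6. Run the control identically. Judge glycerol by the number of resolved complexes and whether the signal survives about 2,000 microscans. Support for 5% is limited and the lipid explanation is unproven, so use these criteria for any adjustment too.
7. Fragment isolated complexes by electron capture combined with collisions to identify them. Separately eject subunits to verify that masses and charges sum to the precursor and expected cofactors remain.
8. Interpret absences cautiously, because abundant proteins with large exposed regions are favored over deeply embedded ones.

Reconsider the additive when the material changes. Lipid-rich proteoliposomes work with 0.1% 3-nitrobenzyl alcohol, whereas membranes near three lipids per protein may need no supercharger.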